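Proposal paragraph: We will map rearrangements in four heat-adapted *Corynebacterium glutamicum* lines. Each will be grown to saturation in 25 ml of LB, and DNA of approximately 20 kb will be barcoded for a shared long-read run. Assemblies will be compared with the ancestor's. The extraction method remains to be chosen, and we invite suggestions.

Review: The undecided step has to satisfy opposing demands, defeating a strong envelope while sparing a delicate polymer. Harsh methods tend to damage the product, and soft ones leave it locked inside. Enzymes offer a way between, but choosing them solely by their advertised substrate overlooks whatever else is in the bottle.

For your lines, physical lysis risks fragments of 2–8 kb, so rearrangements bounded by long repeats could be missed. Detergents by themselves risk giving no library at all.

I would specify Zymolyase. It is sold to digest yeast glucan, which this bacterium lacks, yet with mixed detergents it can release DNA of the size you want. Protease in the preparation is the plausible, unconfirmed reason.

Write in 30 units of Zymolyase 100T per pellet, in 2 ml containing 2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Give it 30 minutes at 50°C and 3 hours at 37°C, followed by gentle phenol:chloroform extraction. As support comes from just one isolate, first process the ancestor with and without the enzyme, comparing yield and fragment size.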